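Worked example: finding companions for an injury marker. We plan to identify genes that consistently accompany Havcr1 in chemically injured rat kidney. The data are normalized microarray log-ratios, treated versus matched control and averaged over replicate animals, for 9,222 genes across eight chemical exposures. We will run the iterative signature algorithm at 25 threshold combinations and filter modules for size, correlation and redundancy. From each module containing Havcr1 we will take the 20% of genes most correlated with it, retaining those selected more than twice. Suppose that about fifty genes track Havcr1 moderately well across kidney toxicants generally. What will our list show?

Once you average the animals, each gene is reduced to eight numbers, and everything downstream depends on those. With eight points, an unrelated gene's correlation with Havcr1 has a standard deviation of about 0.38. As a rough estimate assuming independent, normal values, your 9,222 genes would include about 250 above 0.7 and 80 above 0.8 by chance. Co-expression, or one dominant exposure, could make those numbers much more erratic.

Your fifty real companions pass through the same bottleneck. If their true correlation is about 0.6, only around ten will exceed 0.8 in these data, and many will fall below 0.5. The module search cannot distinguish real from accidental agreement, since both look alike across the eight values. Taking the top 20% then leaves many real companions behind while keeping the luckiest unrelated genes.

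The recurrence filter might seem to rescue this, but all 25 threshold combinations reuse the same matrix. A gene that matches Havcr1 by chance does so every time and will be picked repeatedly from overlapping modules. Removing redundant modules reduces that repetition without adding independent evidence.

Your list will probably look tightly correlated and consistent, yet consist mostly of genes that match Havcr1 only in these eight exposures. It should be enriched for real companions, but will likely miss most of the fifty, and you won't be able to tell which entries are real. Treat it as a candidate list, and either run the analysis on several dozen diverse exposures or test the fixed list in independent ones.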